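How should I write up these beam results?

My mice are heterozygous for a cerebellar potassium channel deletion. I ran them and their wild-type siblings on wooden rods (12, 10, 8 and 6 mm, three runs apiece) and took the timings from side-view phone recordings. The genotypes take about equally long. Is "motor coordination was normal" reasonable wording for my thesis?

A beam time comes from two moments, the start and the finish, and records nothing about posture between them. A mildly affected mouse can sometimes wrap its legs around the rod and scoot over as quickly as a sibling walks. So far, you can say only that speed did not detectably differ.

Get someone to disguise the filenames, then tag every recording as a walk (stepping on top, belly off the wood), crawl (belly down or legs clasping) or fail (fell, jumped or was rescued). Work out walks out of all three attempts for each mouse and rod. Compare how many mice per genotype managed at least two, using Fisher's exact test with a cutoff of 0.05/4. Don't pool the rods, as a gap might exist just at 10 and 8 mm, or just at 6 mm. Then show times and slips split by style.

Extra crawling would point to a coordination problem, provided weight and hanging-wire strength don't explain it. Experience differs across labs, though, and some lines that crawl are also slow. See how your own crawl and walk times compare rod by rod.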